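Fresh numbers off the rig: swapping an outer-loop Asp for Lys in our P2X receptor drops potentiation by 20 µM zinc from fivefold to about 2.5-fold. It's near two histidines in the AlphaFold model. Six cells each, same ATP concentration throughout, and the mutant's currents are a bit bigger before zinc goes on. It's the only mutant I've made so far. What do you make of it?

My first suspicion is that the mutant is more sensitive to ATP. Zinc potentiates P2X receptors largely by shifting the ATP curve leftwards, so a receptor already further up that curve has less room to increase. Your bigger starting currents fit that, although higher expression could also explain them.

Run ATP concentration-response curves for both constructs, then retest zinc at each one's own EC10. Finish each cell with saturating ATP to confirm where you were on the curve, and interleave the constructs on the same days. If fivefold potentiation returns, the difference was headroom.

If the deficit remains, try roughly 1 to 300 µM zinc, watching for inhibition at the top. A higher zinc EC50 would fit weaker binding, while a lower maximum would point more towards altered coupling to gating.

I'd also make Ala and Asn now. Lysine reverses the charge and could repel zinc or disturb the loop even if the Asp never touches the metal. If both neutral mutants lose zinc sensitivity at matched ATP activation, the Asp becomes a good candidate. If both behave normally, it is unlikely to be a ligand, whatever lysine does. Some sites do tolerate losing a ligand, so check by mutating other nearby acidic residues and comparing with any zinc-bound P2X structure. Mutate each histidine to alanine too, since proximity in AlphaFold alone doesn't establish a site.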